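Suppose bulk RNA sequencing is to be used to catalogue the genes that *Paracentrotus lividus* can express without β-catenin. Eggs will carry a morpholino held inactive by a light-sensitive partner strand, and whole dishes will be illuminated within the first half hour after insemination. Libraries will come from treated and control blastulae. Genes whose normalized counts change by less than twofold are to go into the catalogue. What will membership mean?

Start from what a read count represents. It reflects RNA accumulated by harvest, pooled over all cells. A gene's count can fall through loss of β-catenin only if the embryo lacked that protein when the gene needed it.

Here translation is free until illumination, and any lag or leak prolongs it. An unchanged count therefore has two possible sources: the gene needs no β-catenin, or it got enough. Deeper sequencing cannot separate them.

Skeletogenic genes make this a practical problem. Release 20 minutes after fertilization leaves them within twofold of controls by qPCR, even though most embryos are animalized, whereas blocking before fertilization removes their expression. Whether early protein suffices or the later block is slow or incomplete remains unsettled. The earlier block works in either case.

It follows that you need libraries from eggs given plain morpholino before insemination. Verify that *tbr* and *foxA* are lost. Since pooling hides position, examine candidates by in situ hybridization too. Admit a gene to the catalogue only when that treatment leaves both its abundance and its pattern unchanged.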